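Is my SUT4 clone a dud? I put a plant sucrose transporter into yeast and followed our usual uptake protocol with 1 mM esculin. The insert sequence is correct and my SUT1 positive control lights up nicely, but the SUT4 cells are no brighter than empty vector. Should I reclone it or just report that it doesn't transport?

Raise the esculin to 8 mM, at pH 5, for both your clone and the empty vector. Low-affinity carriers are mostly unoccupied at 1 mM, so a working SUT4 can look completely blank while high-affinity SUT1 glows. Confirm any new signal by adding 20 mM sucrose during uptake. Expect a partial drop, clearly larger than with glucose or sorbitol.

This works for potato SUT4, but reports from other labs are mixed, so check your own clone at 1, 2, 4 and 8 mM with matched vector wells. Try radiolabelled sucrose before declaring it dead.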